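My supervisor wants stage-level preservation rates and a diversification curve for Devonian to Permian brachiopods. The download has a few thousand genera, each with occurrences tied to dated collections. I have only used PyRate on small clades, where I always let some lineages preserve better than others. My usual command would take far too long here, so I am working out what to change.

Speed means Gibbs sampling, and that means giving up my habitual -mG. Together they can leave each replicate sitting calmly at a different preservation rate, so one good-looking run would prove little. Nobody has established how common or large the error is. With -mG off, I can expect nearly the Metropolis-Hastings answer, and I'll verify that on one superfamily.

I'll pad the interval at both ends and draw collection-level ages ten times. After -PPmodeltest, I'll use stage boundaries for any shifts and set -pP 1.5 0. Runs start at 10 million iterations with a tenth discarded, continuing until all effective sample sizes top 200.

Nothing gets pooled until I've compared preservation across replicates in every stage. Wide gaps would send me back to independent chains with the ages held fixed, to tell bad mixing from dating uncertainty.

For sharper diversification rates, the -ginput mean times go to LiteRate, starting at 200 million iterations, with pooling after convergence checks and burn-in. I'll disclose that lineage differences in preservation remain unmodelled and may still matter.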